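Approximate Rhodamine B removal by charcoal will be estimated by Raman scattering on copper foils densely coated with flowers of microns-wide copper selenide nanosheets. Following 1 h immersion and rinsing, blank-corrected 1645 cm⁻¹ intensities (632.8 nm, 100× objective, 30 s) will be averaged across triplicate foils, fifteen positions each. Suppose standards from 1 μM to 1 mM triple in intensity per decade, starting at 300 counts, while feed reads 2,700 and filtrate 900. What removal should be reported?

Let's put the calibration up first. We have 300 counts at 1 μM, 900 at 10 μM, 2,700 at 100 μM and 8,100 at 1 mM. Intensity rises roughly as the square root of concentration, so we have to convert each reading before taking a ratio.

Now, could we be measuring the spot we picked instead of the dye? Surface-enhanced Raman grew up on rough silver and gold, where it relies on plasmonic fields concentrated in nanometre gaps. A few such gaps can dominate the signal, which makes it vary sharply from place to place. Copper selenide's plasmon, where present, generally lies in the near infrared, so at 632.8 nm we expect enhancement mainly from charge transfer with adsorbed dye. That is spread over broad sheet faces, and the dense coating puts similar material under each spot. Sheet tilt and focus will still cause scatter, but we average 45 positions across three foils. If we allow a rough 20% error in the filtrate-to-feed intensity ratio, removal only moves between about 85% and 94%. Erasing the difference would take a threefold bias.

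We might also wonder whether the surface saturates, or whether rinsing strips dye that binds less well than it would to silver. But the standards go through the same immersion and rinse, and they keep tripling for a full decade above the feed. Those effects are already built into the curve, and both samples lie inside it.

So we read the feed as 100 μM and the filtrate as 10 μM, and we report approximately 90% removal. The 67% fall in raw counts is simply what a tenfold drop in concentration looks like on this calibration.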